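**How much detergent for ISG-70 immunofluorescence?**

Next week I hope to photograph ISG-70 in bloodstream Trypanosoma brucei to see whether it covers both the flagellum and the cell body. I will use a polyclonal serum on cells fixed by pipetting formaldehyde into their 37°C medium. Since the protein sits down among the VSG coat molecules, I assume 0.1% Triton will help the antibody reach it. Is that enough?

Triton at 0.1% will not rescue those slides. ISG-70 is undetectable after direct fixation at 37°C, with or without it. The failure is easy to misread because VSG still labels, and so does tubulin when Triton is present. With the following preparation, ISG-70 stains with no detergent at all.

Precool the centrifuge, and put the fixative and buffer on ice. PBS at pH 7.5 containing 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine works. Tip the warm cells straight into five volumes of buffer, then spin at 11,000 g for 2 minutes at 4°C. Resuspend cold and add an equal volume of 6% paraformaldehyde. Leave the tube in ice for the full 10 minutes, since practical experience suggests that partial warming weakens staining.

Wash twice, settle on poly-lysine, and block for an hour in 5% BSA with 0.1 M methylamine. Apply primary overnight and secondary for an hour, with blocking and staining at room temperature. For your photographs, use this cold preparation and leave the Triton out.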